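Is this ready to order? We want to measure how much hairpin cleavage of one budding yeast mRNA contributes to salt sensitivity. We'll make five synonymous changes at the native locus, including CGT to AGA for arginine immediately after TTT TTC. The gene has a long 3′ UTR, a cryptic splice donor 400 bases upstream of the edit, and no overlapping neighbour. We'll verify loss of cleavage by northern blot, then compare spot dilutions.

Your controls ask whether the old signal is gone, but none asks what the replacement says. Sequence often carries several layers of information, and preserving one while destroying a second can inadvertently create a third. The measured effect then combines a loss with a gain.

Read across your codon boundary. The final C of TTC and the new AG form CAG, directly after a run of pyrimidines. That resembles a splice acceptor, and you have a donor upstream. Whether it gets used also depends on a branch point, but if it does, the spliceosome will probably channel some RNA into decay. The northern could show complete loss of cleavage while the plates understate its importance.

I'd revise the order, because a synonymous change can swap one decay signal for another. Choose an arginine codon beginning with CG, such as CGC (AGG would form the same CAG), confirm that the design still disrupts the hairpin, and inspect the other four changes with their flanks. Also order an in-frame deletion of a few codons at the hairpin tip, and check that the shortened protein functions. Run RT-PCR with primers upstream of the donor and downstream of both the edit and any native acceptors, and sequence unfamiliar products.

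Should the substitution rescue less than the deletion, mutate the donor alone and in each allele, to see whether the missing rescue returns. Base the estimate on an allele without new junctions, and use growth rates if you need a number.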